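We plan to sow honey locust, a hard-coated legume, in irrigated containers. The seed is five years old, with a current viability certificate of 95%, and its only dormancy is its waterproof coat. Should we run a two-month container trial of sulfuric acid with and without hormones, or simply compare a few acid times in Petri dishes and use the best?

Most people would ask about the seed's age, but the current certificate settles that.

More interesting is that you'd be choosing in one setting and growing in another. This goes wrong when the settings suit different candidates. In stony, hormone-responsive seed such as Cordia boissieri, gibberellin alone can top a dish screen and fail in soil, where a combination with scarification succeeds. Watering probably carries the hormone off before enough enters.

Your seed, however, needs only to let water in. There is no hormone requirement, and irrigation cannot wash away an opening in the coat. Scarification relieves this kind of dormancy in dishes and soil alike, leaving you just a dose to find, which dishes do well.

Take the second route. Rinse thoroughly after each acid time, and adopt the shortest that gives high germination with healthy roots.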